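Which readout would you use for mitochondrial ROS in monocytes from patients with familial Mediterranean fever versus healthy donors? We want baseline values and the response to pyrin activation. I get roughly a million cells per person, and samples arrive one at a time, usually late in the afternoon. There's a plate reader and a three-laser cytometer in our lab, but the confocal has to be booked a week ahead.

I would use MitoSOX by flow cytometry, on fresh cells the day they arrive. It needs few cells, identifies monocytes without purification and lets you exclude dead cells. That matters because pyrin activation causes pyroptosis, which would distort a plate average.

Assuming your million cells are PBMCs, split them into five polypropylene tubes: vehicle, pyrin stimulus, stimulus plus VX-765 (about 20 µM, added 30 minutes earlier), antimycin A (10 µM) and a control without MitoSOX. Blocking caspase-1 helps separate upstream ROS from the consequences of pyroptosis. Load with 1 to 2.5 µM MitoSOX for the final 20 minutes at 37 °C, adding CD14-APC, then wash, add a violet-excited viability dye and acquire promptly. Aim for 5,000 live monocytes per tube, and report both median fluorescence and percentage dead.

Clostridioides difficile toxin A or B will activate pyrin in both groups. UCN-01 is better if you want to expose the FMF phenotype, because it preferentially triggers patient monocytes. Pilot the dose and timing, starting around 15 to 60 minutes for UCN-01 or one to three hours for toxin, and expect that patient cells may die sooner. Freeze the supernatants for IL-18 to confirm activation, since IL-1β generally needs LPS priming.

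If patient cells do die sooner, you may be losing the strongest responders. Try vehicle and stimulus with and without 5 mM glycine, present from an hour before stimulation through acquisition, to limit rupture while leaving gasdermin D pores active. Protection may not carry over from mouse macrophages, so check that it equalizes LDH release. Protected cells still admit viability dyes, so also analyze intact, dye-positive monocytes.

With donors arriving singly, drift between days is your main problem. Use single-use dye aliquots from one lot, set the cytometer to the same bead targets each time, and intersperse patients and controls. Keep the time from blood draw to staining consistent, and record colchicine use, genotype and recent attacks. Report baseline fluorescence as well as fold change, since a high baseline can make the response look small.

If the evenings become unworkable, cryopreserve everyone's cells and run matched batches, accepting that thawing alters baseline ROS. Don't fix stained cells for the morning, as the signal is not reliably preserved. I would book the confocal just once, to confirm mitochondrial localization at your dye concentration, including in any glycine-protected cells.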